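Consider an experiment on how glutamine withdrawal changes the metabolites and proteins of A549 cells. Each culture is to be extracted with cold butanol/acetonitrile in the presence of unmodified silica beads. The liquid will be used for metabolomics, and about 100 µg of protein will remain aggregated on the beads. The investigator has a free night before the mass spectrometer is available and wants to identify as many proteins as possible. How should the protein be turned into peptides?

Digest the beads with the complete rapid trypsin protocol, even though there is time for an overnight incubation. Resuspend them in 100 µL of the enzyme supplier's digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable rapid trypsin at 1:25 enzyme:protein, and shake at 1,000 rpm for 60 minutes at 60 °C. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

This yields about 25–30% more protein identifications than standard trypsin left overnight at room temperature, an advantage so far known from a single cell line. Its cause is unknown. Enzyme, dose, buffer, temperature and time all differ, so warming an ordinary digest cannot be assumed to reproduce it.

The overnight digest misleads because it leaves fewer missed cleavages. That statistic describes the detected peptides and is silent about proteins that were never detected. Digests should therefore be ranked first by protein and peptide identifications and sequence coverage. For a broad survey such as this one, accept the additional missed cleavages and use the rapid protocol.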